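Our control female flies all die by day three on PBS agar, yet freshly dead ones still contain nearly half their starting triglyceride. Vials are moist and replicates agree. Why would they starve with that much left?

My best bet is that the PBS is killing them before they exhaust their fat. It contains about 150 mM salt and no trace metals, and the gel is their only drink, so even a moist vial can shorten survival. Whether salt load, missing minerals or pH matters most is unclear, but each would affect all replicates alike. Three days is plausible for true starvation in some stocks, but starved flies have usually spent most of their triglyceride.

Split one cohort between your PBS vials, 1% agar in deionised water, and 2% agar with only the salts, trace metals and buffer of the holidic (chemically defined) diet. This mineral base can keep females alive days longer than PBS. Use five vials of 20 females each. Keep them at 25°C and about 60% humidity, change vials daily, and score deaths at least three times a day. From extra vials, freeze groups of five at the start, every 24 hours and at death. If flies on either alternative live longer and die leaner, you have your answer and should switch to the better one for measuring how long reserves last.

If the medium makes no difference, check the assay next. Many kits measure glycerol released by a lipase, so free glycerol counts towards the result, and eye pigment adds absorbance at the usual wavelengths. That background can make an empty fly look partly full. Remove the heads, heat the homogenate promptly at 70°C for ten minutes, and subtract a blank without lipase for each sample. Report triglyceride per fly, because protein also falls during fasting. Thin-layer chromatography will settle any remaining doubt.

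The other possibility is that the fat is real but unavailable. Females retain mature eggs when deprived of food, and their lipid counts in a whole-fly measurement. Assay ovaries and carcasses separately, or run males alongside, and use carcass values if eggs explain the remainder. If Nile Red or BODIPY still shows a full fat body in flies dying on all three media, compare a second wild-type stock, since your control may mobilise fat poorly.

Collect flies when they can no longer stand, if you can, because corpses left overnight give less reliable measurements.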